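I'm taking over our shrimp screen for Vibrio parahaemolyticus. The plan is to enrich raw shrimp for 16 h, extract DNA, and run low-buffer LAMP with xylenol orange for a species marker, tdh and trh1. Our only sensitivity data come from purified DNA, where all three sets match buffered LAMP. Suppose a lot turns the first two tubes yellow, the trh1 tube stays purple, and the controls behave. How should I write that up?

I can report the two positives, but I can't call trh1 absent. In spiked, autoclaved shrimp, a trh1 set can amplify without clearly turning this dye, and colour can need roughly a thousandfold more starting bacteria than qPCR. Weak amplification probably makes too little acid, though the extract might also buffer it. Neither my yellow tubes nor the purified DNA data rule that out in our raw shrimp.

What I need is a detection limit for each target in the food itself, which will cost me a day or two. I'll spike replicate portions of target-free shrimp at 1, 10, 100, 1,000 and 10,000 CFU per 2.5 g and leave some unspiked. After our usual enrichment and extraction, I'll test every extract by both colour and qPCR.

If a target has a worse limit by colour, its negatives will always go on to qPCR. It earns colour-only reporting once the methods agree on naturally contaminated samples as well as spikes. For this lot, I'll mark trh1 as pending and run qPCR on the saved extract.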